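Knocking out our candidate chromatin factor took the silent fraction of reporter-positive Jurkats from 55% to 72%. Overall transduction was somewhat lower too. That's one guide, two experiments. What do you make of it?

It's a promising hint that the factor supports proviral expression, but lower transduction alone could contribute. Fewer cells carry multiple integrations, which probably supply more Tat, and one active copy makes a cell score as active.

Not every reporter shows this dose effect, so I'd run a three- or four-point vector titration in knockout and nontargeting cells, comparing silent fractions at matched transduction, ideally below 15%. Add two independent guides, confirm protein loss, and check viability and marker brightness. If the shift holds, rescue it with guide-resistant cDNA.

Then knock out the factor in cells with established integrations. A shift there suggests a role in maintaining expression, while none points toward integration or establishment of silencing. Include overnight TNF at 10 ng/mL to check that the extra silent cells are inducible.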